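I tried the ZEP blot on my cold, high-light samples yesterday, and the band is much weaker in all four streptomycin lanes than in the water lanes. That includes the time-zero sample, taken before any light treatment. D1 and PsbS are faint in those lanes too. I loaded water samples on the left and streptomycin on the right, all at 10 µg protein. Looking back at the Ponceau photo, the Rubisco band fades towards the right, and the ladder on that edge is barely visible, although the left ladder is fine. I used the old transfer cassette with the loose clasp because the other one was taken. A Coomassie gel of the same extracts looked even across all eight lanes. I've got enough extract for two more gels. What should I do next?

Rerun the blot with a sound cassette, because this looks like uneven transfer. The Ponceau and the ladder both fade on the right, and streptomycin can't affect a ladder. The even Coomassie says your extracts and protein amounts are fine, so the loose clasp probably let that side lose contact. This blot tells you nothing either way about ZEP, and I wouldn't try to rescue it by normalising.

Use one gel, again at 10 µg, with water and streptomycin samples alternating in time-matched pairs and a ladder at each edge. If there's room, add a half load of a water sample to check that the signal scales. Use fresh buffer and pads thick enough for a snug sandwich, and roll out any bubbles.

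Check the Ponceau before committing antibody, and go on only if it's even and both ladders have transferred. Cut the membrane at about 50 kDa to probe ZEP above and D1 and PsbS below, then quantify unsaturated bands against total protein. If it still fades, stain the gel for leftover protein and borrow another transfer unit before using your last extract.

If the difference disappears, it was the transfer. If ZEP stays low in the streptomycin lanes on an even membrane, use the last gel to confirm it. Lower D1 after high light would be expected with repair blocked.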